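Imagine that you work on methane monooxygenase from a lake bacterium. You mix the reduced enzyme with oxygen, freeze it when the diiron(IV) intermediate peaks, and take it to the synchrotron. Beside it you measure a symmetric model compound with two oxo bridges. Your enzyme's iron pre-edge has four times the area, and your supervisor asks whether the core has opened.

That intensity arises when short, uneven iron–oxygen bonds mix 3d and 4p orbitals. Bridges can do this too. Distort a closed core and its calculated area can roughly quadruple, matching open cores. The evidence is limited, so recalculate for your site, but no calculated area will answer your supervisor. Measure the iron separation by EXAFS: about 2.8–3.0 Å suggests closed, and 3.2 Å upward suggests open. Then record Mössbauer spectra. One narrow doublet argues against a distorted closed core, while two leave both possible. Answer only when these observations agree.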